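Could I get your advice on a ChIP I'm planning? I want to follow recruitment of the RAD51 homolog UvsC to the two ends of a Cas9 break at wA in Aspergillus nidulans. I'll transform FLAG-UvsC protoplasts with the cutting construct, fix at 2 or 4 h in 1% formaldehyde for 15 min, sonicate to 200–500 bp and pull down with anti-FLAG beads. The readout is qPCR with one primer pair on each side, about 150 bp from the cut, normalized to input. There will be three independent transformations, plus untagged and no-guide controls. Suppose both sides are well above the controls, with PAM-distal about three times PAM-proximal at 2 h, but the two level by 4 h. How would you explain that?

Most likely, UvsC loads earlier on the PAM-distal end and the proximal end catches up. Cas9 can stay bound after cutting and needn't free both ends together, so lingering on the PAM-proximal side would delay resection and filament formation there.

Could one primer pair simply amplify better? Each is normalized to its own input, which cancels much of that difference. More tellingly, the same pairs give level signals at 4 h, with both sides still enriched, whereas a primer bias should persist. So, if it holds across your three transformations, I'd report a real, transient asymmetry in recruitment, with Cas9 retention as the likely but unproven cause.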